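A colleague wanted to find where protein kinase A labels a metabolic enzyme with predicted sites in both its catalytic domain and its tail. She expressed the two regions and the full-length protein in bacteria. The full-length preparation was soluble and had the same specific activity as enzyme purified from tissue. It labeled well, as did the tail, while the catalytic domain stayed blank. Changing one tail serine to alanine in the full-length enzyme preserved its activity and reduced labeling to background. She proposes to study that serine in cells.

A hasty review would wrongly call the catalytic domain unresolved and send her back to cloning. That concern applies when a bacterial fragment is the only evidence against a region. A poorly folded fragment can hide a site that a shorter piece presents well, so one would normally test nested pieces of about 120 residues around the predicted sites before dropping the domain.

Here, however, the kinase has already been offered that domain within a soluble, fully active, full-length enzyme. The alanine mutant is also active, and it loses detectable labeling although every predicted site in the catalytic domain is still present. Her conclusion therefore does not depend on how the isolated domain folded. Cutting it up could simply expose residues that are normally buried.

She should proceed with the tail serine. The next steps are to look for its phosphorylation in enzyme recovered from cells, for example by mass spectrometry, and to compare wild-type, alanine, and glutamate versions for rescue of cells lacking the enzyme.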